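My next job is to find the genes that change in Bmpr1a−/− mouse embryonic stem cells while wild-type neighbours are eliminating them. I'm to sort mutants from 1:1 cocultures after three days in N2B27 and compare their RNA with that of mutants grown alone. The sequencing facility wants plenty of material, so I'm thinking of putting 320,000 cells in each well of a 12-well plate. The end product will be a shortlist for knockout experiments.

That shortlist only means something if the cells I sort are actually losing. Wild-type cells eliminate this mutant less effectively in crowded cultures, so by chasing RNA yield I could end up sequencing mutants that are largely spared. A lack of expression changes would then mislead me.

I should get my material by pooling more wells, starting from 40,000 cells per genotype in each. Since other labs' experience with density is mixed, a counting pilot comes before any libraries. I'll set up triplicates at 40,000, 80,000, 160,000 and 320,000 total cells, with monocultures to match and daily medium changes for all. On days three and four, I'll work out mutant fold expansion from the seeded numbers and take the ratio of mixed to alone.

Proline depletion is one possible reason for protection in full wells, as are signals from crowded cells. My pilot won't tell those apart, and it doesn't need to.

I'll sequence from a density with a ratio clearly below one and healthy monocultures, pooling as many wells as that takes.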